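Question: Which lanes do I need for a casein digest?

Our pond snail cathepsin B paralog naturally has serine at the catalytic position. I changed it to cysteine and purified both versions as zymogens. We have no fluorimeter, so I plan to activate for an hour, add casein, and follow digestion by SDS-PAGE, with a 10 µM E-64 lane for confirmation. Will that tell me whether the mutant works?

Best answer: Run the identically treated serine parent beside the mutant, and start digestion immediately after brief activation. Sample the first few minutes on immobilized pepsin, add 10 µM pepstatin A, and remove the beads. A revived paralog may digest itself within your hour. Its other substitutions remain, and it may resist E-64 or fail probe labeling despite being active. Call rescue if casein cleavage reproducibly increases with processing and dose while the processed, surviving parent and a pepsin-only mock show none. Evidence for this behavior is limited, so check your own time course.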